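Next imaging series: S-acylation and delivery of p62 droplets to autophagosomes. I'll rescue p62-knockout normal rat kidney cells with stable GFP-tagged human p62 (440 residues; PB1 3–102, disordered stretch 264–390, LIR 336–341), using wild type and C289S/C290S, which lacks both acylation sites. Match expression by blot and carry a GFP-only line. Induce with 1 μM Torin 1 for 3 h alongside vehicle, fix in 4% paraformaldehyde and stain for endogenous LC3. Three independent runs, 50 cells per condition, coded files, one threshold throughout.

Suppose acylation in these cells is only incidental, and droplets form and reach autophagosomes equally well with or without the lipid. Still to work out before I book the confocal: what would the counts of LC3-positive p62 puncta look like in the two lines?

An LC3-positive p62 punctum requires p62 to condense, through PB1 oligomerization and binding to ubiquitinated cargo, and to engage LC3 through the LIR. If the lipid is incidental, the mutant would score lower only if the serines themselves disturbed one of these steps.

Could they weaken LC3 binding directly? They would have to alter the LIR or a fold that presents it. Residues 289 and 290 lie nearly 50 residues upstream of that short linear motif, well clear of its acidic flank, and in a disordered stretch with no fold to disrupt. Cysteine to serine is also a small change, and PB1 and the C-terminal ubiquitin-binding domain are untouched. A direct binding defect is therefore unlikely.

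With expression matched and no endogenous p62, both constructs should behave alike. Torin 1 inhibits mTOR, and 3 h is ample to increase autophagosome formation, so more p62 puncta should carry LC3 than in vehicle. The GFP-only line should remain largely diffuse, although its endogenous LC3 will still form puncta. Individual cells will vary widely, so I'll compare the means of the three runs.

Expected result: wild type and C289S/C290S give about the same number of LC3-positive p62 puncta per cell, lower in vehicle and rising to a similar extent with Torin 1, with no consistent difference between the lines beyond run-to-run scatter.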